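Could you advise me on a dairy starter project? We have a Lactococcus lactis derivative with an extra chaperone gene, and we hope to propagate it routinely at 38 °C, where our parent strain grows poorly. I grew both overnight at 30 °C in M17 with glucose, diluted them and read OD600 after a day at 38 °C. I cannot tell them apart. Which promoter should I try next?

Keep your present construct for another week, because a heat advantage can stay hidden for the first day or two after leaving 30 °C. Grow five independent lineages per strain at 38 °C. Every 24 hours, read OD600 and dilute each into fresh broth at 0.1, transferring 0.1 × final volume / measured OD600. Do about seven passages, continuing if densities still drift. Then compare the strains using each lineage's mean over the final three. The evidence for this delay is limited and comes from yeast, so let your daily readings establish the timing in Lactococcus.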